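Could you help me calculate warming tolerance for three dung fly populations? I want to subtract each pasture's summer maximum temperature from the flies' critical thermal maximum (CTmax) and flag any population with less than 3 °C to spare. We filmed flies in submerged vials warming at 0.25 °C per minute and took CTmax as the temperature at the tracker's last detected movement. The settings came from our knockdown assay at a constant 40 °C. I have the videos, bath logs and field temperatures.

Validate CTmax before subtracting anything, because your margins are more likely too wide than too narrow. A noise threshold set at constant temperature may let through bubbles or flicker as the water warms. One false detection twelve minutes after coma adds 0.25 × 12 = 3 °C, your entire cutoff. This can happen even if the same settings score knockdown early by missing twitches. The evidence is limited and the cause inferred, so measure your own error.

1. Film dead flies through a complete ramp and take their maximum signal per 15-second bin as the threshold.
2. Subtract it from the live flies' binned activity, set negatives to zero, and extract the endpoints again.
3. Watch any endpoint that falls well after activity collapses.
4. Score some flies from each population by eye. Test whether automated minus manual CTmax differs from zero or varies among populations.

If the scores agree, calculate your margins. Otherwise, use manual CTmax throughout. Population rankings may survive a shared bias, but your 3 °C rule needs accurate absolute temperatures.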